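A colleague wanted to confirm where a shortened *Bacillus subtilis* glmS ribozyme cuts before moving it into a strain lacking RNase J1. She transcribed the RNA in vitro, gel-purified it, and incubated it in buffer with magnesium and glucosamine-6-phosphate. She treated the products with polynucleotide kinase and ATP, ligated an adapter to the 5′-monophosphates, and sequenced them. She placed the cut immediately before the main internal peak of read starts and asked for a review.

Her assignment stands. A correction would be needed if cleavage had occurred inside *B. subtilis* lacking RNase J1. There, an unidentified activity removes two nucleotides from the ribozyme's 5′-hydroxyl product and leaves a monophosphate, so the ligation peak lies 2 nt downstream of the cut. Her RNA, however, was purified and cleaved in buffer, where it never met that activity. The kinase made the original end ligatable without shortening it. The peak therefore marks the first nucleotide after the cut, and she can report that coordinate unchanged.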